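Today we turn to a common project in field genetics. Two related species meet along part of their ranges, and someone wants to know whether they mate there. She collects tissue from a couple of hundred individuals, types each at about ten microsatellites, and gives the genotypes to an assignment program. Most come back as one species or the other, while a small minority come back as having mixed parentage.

The customary next move is to count that minority and announce a hybrid zone, but completely isolated species can produce the same output. Microsatellites mutate to the same lengths again and again, and with few loci, some individuals resemble the other species by luck. NewHybrids can call something like one pure individual in ten a hybrid. Longer runs won't cure that. So question whether there are any hybrids, before debating which kind they are.

Begin with your own error rate, since that one in ten rests on slender evidence. Take pure references from near and far, simulate parentals and hybrid classes, and analyze them with your real settings. Multiply the fraction of parentals miscalled by your sample size. A count within the uncertainty of that product establishes nothing.

Then try to shake the calls. Drop the references, analyze subsets, and run Structure with two clusters. Distrust calls that come and go, though Structure also misses real hybrids. Finally, if you can, type thousands of SNPs, where recent hybrids should fall between the species. Until then, say "putative."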